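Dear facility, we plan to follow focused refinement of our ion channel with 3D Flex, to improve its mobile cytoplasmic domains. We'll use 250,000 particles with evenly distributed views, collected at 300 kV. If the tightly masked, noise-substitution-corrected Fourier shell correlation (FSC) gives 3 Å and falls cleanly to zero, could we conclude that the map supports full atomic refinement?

Preferred orientation is the usual concern, but your even views answer it.

Our hesitation is that the things being compared aren't fully independent, so an error can turn up in both and count as evidence. A dye-unmixing network can likewise excel on synthetic tests yet fail on real mixtures, probably because those tests share its training data's idealised spectra.

Your half-maps share a deformation model, which may correlate their background noise. Tight masking can hide this, and noise substitution addresses only correlation caused by the mask. That curve alone could therefore leave you trusting overfitted detail.

Please send unfiltered half-maps from both jobs, so we can compare unmasked FSCs to Nyquist. A clean flexible curve with improved density would justify your plan. If only that curve shows a high-frequency rise, use the map just to fit the cytoplasmic domains, filtered well short of the rise, and refine the full model against the focused map.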